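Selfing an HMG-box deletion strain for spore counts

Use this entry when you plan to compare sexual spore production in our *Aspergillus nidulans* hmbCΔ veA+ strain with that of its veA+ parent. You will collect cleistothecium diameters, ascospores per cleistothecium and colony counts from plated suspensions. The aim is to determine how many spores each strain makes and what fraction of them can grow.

1. Confirm the genotype on the stock tube. Deletions of hmbB need deep, unsealed agar, since standard plates give them only barren or small, spore-poor cleistothecia. The strain here is hmbCΔ veA+, which reaches normal size under tape, so the routine method applies.
2. Inoculate mutant and parent on complete medium of ordinary depth. Use one batch so that differences in medium do not confound the comparison.
3. Tape the plates and incubate them at 37 °C in darkness. These conditions support fruiting in both strains.
4. Measure mature cleistothecia of the same age, clean them, and crush each in a known volume. Cleaning removes conidia that would inflate the later colony counts. Expect mutant ascospore numbers close to those of wild type.
5. Plate counted spores and divide colonies by spores plated. Viability is reduced in this mutant, so spore numbers alone would overstate its fertility.
6. Write down agar volume, closure, age and sampling position so that the work can be repeated. Use the same taped setup for every replicate.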